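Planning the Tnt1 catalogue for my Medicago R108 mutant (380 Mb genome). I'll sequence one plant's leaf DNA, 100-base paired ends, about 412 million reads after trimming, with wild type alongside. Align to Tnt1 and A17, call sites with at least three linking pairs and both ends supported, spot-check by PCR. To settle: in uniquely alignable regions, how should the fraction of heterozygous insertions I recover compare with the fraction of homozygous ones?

Depth comes first. With 412 million reads of 100 bases, I have about 41 Gb, or roughly 108-fold coverage of 380 Mb. A homozygous insertion gets all of that, and a heterozygous one gets about 54-fold.

Could that halving leave junctions undersampled, so that my catalogue reflects depth? About 206 million pairs gives roughly 0.27 fragments starting per base on each homologue. Assuming a usable window of roughly 100–200 bases in which a fragment links flanking DNA to Tnt1, I expect about 25–55 linking pairs at each end of a heterozygous insertion, and twice that for a homozygous one. I need only three, with both ends represented. Even where local coverage drops to a third of average, I would have roughly 8–18 per end and would rarely miss the call. Depth would begin to separate the classes at around ten-fold total coverage, far below mine.

Divergence between R108 and A17 can cost me some flanks, but it acts on the location regardless of zygosity, and I am comparing only uniquely alignable regions. The calling rule also has no allele-fraction requirement, so reads from the empty homologue do not count against a heterozygous site.

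I should therefore recover essentially the same fraction of heterozygous and homozygous insertions, close to all of both in these regions. Heterozygous sites will have about half the supporting reads, but will be called just the same.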